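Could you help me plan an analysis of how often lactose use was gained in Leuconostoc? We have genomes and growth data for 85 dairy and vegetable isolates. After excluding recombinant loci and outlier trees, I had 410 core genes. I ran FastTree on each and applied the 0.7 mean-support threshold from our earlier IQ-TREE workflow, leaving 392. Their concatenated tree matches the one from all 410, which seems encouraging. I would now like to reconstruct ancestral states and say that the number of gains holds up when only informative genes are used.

Redo the gene selection before counting gains. FastTree's SH-like supports average well above IQ-TREE's SH-aLRT supports, so your borrowed threshold has probably let many weak genes through. It removed only 18, and two trees built from almost identical data would be expected to agree. Their agreement cannot yet support your claim.

1. Rebuild all 410 gene trees with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, assigning one gene to each core. Budget several times the FastTree runtime, and limit candidate models with `-mset` if needed.

2. For each tree, add the internal supports, divide by the number of those branches, including any scoring zero, and divide by 100.

3. Examine the distribution and start with a threshold of 0.7–0.75. With closely related isolates, losing something like half the genes should not alarm you, although your fraction may differ.

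4. If you cannot rerun everything, score about 50 representative genes with both IQ-TREE and double-precision `FastTree -nt -gtr -gamma`. Take the FastTree threshold that most often gives IQ-TREE's verdict, expecting it to exceed 0.7. This shortcut has not been validated, so confirm it on a separate batch, and abandon it if the programs order the genes very differently.

5. Concatenate the survivors and run IQ-TREE with model selection and several independent searches. Treat the full set of 410 the same way.

6. Root both trees consistently and reconstruct lactose use on each with the same trait model. Look closely at branches separating users from nonusers, because a rearrangement there can turn one gain into several. If the counts differ, present both, since support filtering is not known to give a more accurate species tree.

7. State the program, models, threshold and proportion retained. If a substantially smaller gene set gives the same count, you can then say that the result withstands this selection.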